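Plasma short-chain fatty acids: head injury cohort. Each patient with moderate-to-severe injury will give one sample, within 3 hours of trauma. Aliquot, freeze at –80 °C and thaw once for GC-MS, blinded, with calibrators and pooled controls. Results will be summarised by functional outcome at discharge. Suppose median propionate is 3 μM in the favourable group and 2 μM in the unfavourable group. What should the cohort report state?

One thing to weigh is when the blood was drawn. Propionate turns over quickly, and its concentration could shift during the first hours after trauma. To produce your difference, though, sampling time would have to differ systematically between outcome groups. Even if levels halved every two hours, the unfavourable group would need to be sampled roughly 70 minutes later, a large offset within a three-hour window. Nothing you describe suggests that. Timing is more likely to add scatter, and listing injury-to-draw times by group will let readers see this.

Background contamination also deserves a thought at low micromolar concentrations. However, it would have to add about 1 μM preferentially to one group. With the same storage, a single thaw, blinded analysis, calibrators and pooled controls, there is no evident route to such a bias.

Patients with worse injuries may also have poorer gut perfusion or receive more fluid, either of which could lower propionate. That could plausibly contribute to the gap, and would matter for a claim of protection or independent prognostic value. It would not make a descriptive comparison wrong, and that is what you are proposing.

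The report should state the finding directly: "In patients with moderate-to-severe head injury, median plasma propionate within three hours of trauma was higher in those with a favourable functional outcome at discharge than in those with an unfavourable outcome (3 versus 2 μM)." Give the group sizes, interquartile ranges, outcome definition and a confidence interval for the 1 μM difference. Describe it as an unadjusted association in this cohort, which does not by itself show that propionate improves recovery.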